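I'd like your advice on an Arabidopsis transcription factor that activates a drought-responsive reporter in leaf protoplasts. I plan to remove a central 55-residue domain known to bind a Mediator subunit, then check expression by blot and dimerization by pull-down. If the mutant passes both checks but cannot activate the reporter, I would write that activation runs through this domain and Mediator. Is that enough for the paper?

That would support only the statement that the mutant is inactive. A cut this large can knock out a function belonging to the untouched segment beside it, even in a protein that is expressed and does other things. It happens with one activity of adenoviral E1A, in reporter assays in one cell line. Whether your factor behaves that way is unknown, so add three sets of constructs.

First, cover the domain and, crucially, both flanks with contiguous deletions of 10 to 25 residues, using wild type and empty vector as references.

Second, make tagged truncations from both ends. If one lacking the domain activates with the original specificity, the domain is not essential. Inactive fragments settle nothing.

Third, where a small deletion stops activation, especially between domains, substitute scrambled or unrelated sequence of equal length. Recovery suggests a spacer, while failure with normal expression and localization suggests that the sequence matters. Score dimerization separately.

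If only a flanking deletion fails and your working fragment includes that flank, credit the flank. Leave Mediator out of the claim until all three sets are finished.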